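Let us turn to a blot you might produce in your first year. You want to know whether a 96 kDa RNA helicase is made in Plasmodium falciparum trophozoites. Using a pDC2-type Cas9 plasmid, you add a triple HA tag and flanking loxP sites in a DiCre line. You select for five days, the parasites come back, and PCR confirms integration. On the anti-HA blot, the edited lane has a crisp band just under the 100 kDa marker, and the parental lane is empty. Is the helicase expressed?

You cannot tell yet. Ask how many HA-tagged proteins you put into those cells. The answer may be two, because Cas9 in these plasmids often carries 3xHA, and recovered parasites can go on making it. Intact, it runs at about 168 kDa. It can also yield a band at about 95, presumably by breakdown. The parent received neither tagged gene, so its lane is empty whichever protein you are seeing. And PCR only told you about DNA.

So first, read the plasmid map. Untagged or differently tagged Cas9 removes the worry, which is worth remembering when you design your next line.

Second, and this is the step to underline, add parasites that make the same tagged Cas9 and nothing else with HA. A line edited elsewhere will do, provided you can see its 168 kDa band. A line that has lost Cas9 cannot show you its fragments.

Third, use your loxP sites. Treat with DMSO or rapamycin, verify excision by PCR, and collect trophozoites from both cultures and both controls.

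Fourth, run a long gel and image all of it. A 168 kDa band in your edited lane is a warning, though the helicase could be there as well.

Now read across the lanes. The helicase is the band that neither control has and that excision removes. Anything that appears in the Cas9 control and ignores rapamycin is probably Cas9, so leave it out of your densitometry. Include an equally bright fragment, and a perfect knockout looks like fifty percent depletion.

Finally, probe with anti-Cas9 and test for the plasmid by PCR, remembering that a fragment may lack the antibody's epitope. At 96 kDa, the bands may never separate. Then you need a helicase antibody, a different tag or a clone shown to be Cas9-free, before any time course. The evidence behind this fragment is slim, and we do not know how commonly Cas9 lingers, so test each line.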